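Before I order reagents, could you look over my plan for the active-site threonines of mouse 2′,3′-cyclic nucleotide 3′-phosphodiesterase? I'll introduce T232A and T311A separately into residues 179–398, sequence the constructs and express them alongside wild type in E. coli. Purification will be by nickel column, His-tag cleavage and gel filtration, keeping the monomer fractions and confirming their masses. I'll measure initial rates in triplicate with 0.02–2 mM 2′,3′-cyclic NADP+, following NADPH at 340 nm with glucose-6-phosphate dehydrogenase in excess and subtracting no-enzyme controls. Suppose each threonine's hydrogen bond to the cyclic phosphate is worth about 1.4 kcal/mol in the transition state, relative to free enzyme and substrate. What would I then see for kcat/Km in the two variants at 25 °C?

Let me start with what kcat/Km measures. It reports the free-energy gap between free enzyme plus substrate and the transition state, which is exactly the reference state for your 1.4 kcal/mol. Alanine removes the threonine hydroxyl, so each variant should lose one hydrogen bond and have a barrier higher by that amount. At 25 °C, RT is about 0.592 kcal/mol, so the variant-to-wild-type ratio is exp(−1.4/0.592), or about 0.094.

Could either substitution also unfold the domain, adding a loss that has nothing to do with that bond? To distort this comparison, a substantial share of your purified protein would have to be misfolded yet still soluble and eluting as a normal monomer. These are small, single substitutions of side chains that face the substrate pocket, so they are unlikely to collapse the fold. Even a modest loss of stability would leave nearly all of a stable domain folded at 25 °C. You are also collecting monomer by gel filtration, which separates out aggregates and grossly expanded protein, and running wild type alongside. I don't see misfolding changing the prediction.

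The assay suits the comparison. Excess dehydrogenase keeps NADPH formation tied to the phosphodiesterase rate, the blanks remove background hydrolysis, and your hundredfold substrate range lets you fit the curve. If Km rises so that a variant doesn't saturate, the slope at low substrate, divided by enzyme concentration, still gives kcat/Km. The energy you've specified doesn't tell us how the loss will divide between lower kcat and higher Km, but it does fix their ratio.

I'd order the reagents. You should see kcat/Km fall roughly tenfold to elevenfold in both T232A and T311A, leaving each at about 9% of wild type.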